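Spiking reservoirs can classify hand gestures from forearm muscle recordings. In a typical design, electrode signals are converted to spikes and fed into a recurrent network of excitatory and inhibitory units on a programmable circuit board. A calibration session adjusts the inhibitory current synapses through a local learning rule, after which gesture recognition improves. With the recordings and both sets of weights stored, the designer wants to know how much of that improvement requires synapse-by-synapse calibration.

The customary test is to shuffle the calibrated weights, but this can introduce a new fault. Units receiving heavy excitation lose the inhibition fitted to them, and the resulting instability is mistaken for evidence that detailed calibration is essential.

A fair test gives an uncalibrated reservoir the calibrated balance. Let g be mean charge per inhibitory spike over mean charge per excitatory spike. Load random weights from the precalibration distribution, as the calibrated distribution would bring back the same fault. Scale inhibition by g_calibrated/g_initial, lock the weights and feed in the same recordings. Compare rates, interval variability, correlations and dominant principal components with the calibrated reservoir, and tune g if the regimes disagree.

After fitting each reservoir's readout anew, evaluate F = (calibrated − matched)/(calibrated − initial) on withheld recordings over several seeds. When F is near zero, one global setting does the work of calibration. When it stays clearly positive despite similar dynamics, learned structure probably helps.

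How widely balance suffices is not established, so test harder gestures as well. This control adds little if calibration leaves g unchanged.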